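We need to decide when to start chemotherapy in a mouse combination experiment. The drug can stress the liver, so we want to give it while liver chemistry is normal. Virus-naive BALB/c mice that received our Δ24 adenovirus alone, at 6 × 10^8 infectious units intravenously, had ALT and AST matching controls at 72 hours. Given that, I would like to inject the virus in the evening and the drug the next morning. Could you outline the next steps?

Hold off on that interval, because you have no measurement from the morning you plan to dose. Capsid uptake can kill Kupffer cells quickly, sometimes removing over half by 12 hours, and both their numbers and serum enzymes can recover by day 3. You could give the drug to an injured liver and then blame the drug for the damage.

First, dose new mice with virus or vehicle and measure ALT, AST and LDH at both 12 and 48–72 hours. Experience is mixed between labs and the early timing is only lightly supported, so for scheduling, cover 6, 12, 24, 48 and 72 hours, staggering animals to respect blood volume limits. Compare with vehicle at every point, and track weight and behaviour against predefined stopping criteria.

Don't simply move the drug to day 2 either. That is when injury tied to hepatic viral gene expression can emerge, sometimes severely. Choose a start after which enzymes stay at control levels and the mice look well. Then retain early and late sampling in the vehicle, virus, drug and combination arms.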